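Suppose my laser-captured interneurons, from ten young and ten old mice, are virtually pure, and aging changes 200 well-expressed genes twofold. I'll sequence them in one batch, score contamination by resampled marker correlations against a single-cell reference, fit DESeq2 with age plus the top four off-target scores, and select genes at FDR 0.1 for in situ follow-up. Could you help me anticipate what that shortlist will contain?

Let's follow a transcript inside one old interneuron. Assuming the brain is frozen or fixed promptly, regulation stops within minutes, with the age difference intact. During staining and the wait for the laser, our transcript can degrade, but the cell can no longer respond. Decay would have to differ systematically by age to mislead us, and nothing here suggests that.

Our transcript then reaches the sequencer with almost no foreign company, so the four contamination scores mostly describe noise. Could fitting them hide its change? We drop from 18 residual degrees of freedom to 14, and chance correlation with age inflates standard errors by roughly 15%. If variation between mice is around 30%, a twofold change falls from roughly 5.2 standard errors to 4.5. Our threshold is near 3.2, so we lose mainly the noisiest genes.

Could aging itself move the scores? If many of the changed genes were markers, a score could track age and absorb its effect. But we would need a correlation of roughly 0.8 to lose half our hits, which is unlikely when 200 genes are scattered across the transcriptome and each score draws on many markers. Plotting the scores against age will show us.

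We should therefore expect a shortlist of about 200 genes, containing roughly 170 to 195 of the real changes and around 20 false positives, concentrated near the cutoff. The unnecessary covariates cost a little sensitivity, and the strongest hits should be good candidates for in situ follow-up.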